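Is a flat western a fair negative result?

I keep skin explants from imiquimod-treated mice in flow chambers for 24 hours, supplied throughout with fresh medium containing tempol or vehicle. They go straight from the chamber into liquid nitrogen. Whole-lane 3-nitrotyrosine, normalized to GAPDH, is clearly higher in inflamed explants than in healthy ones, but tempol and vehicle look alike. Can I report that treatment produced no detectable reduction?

Your explants were receiving fresh tempol right up to freezing, so yes, that reading is fair.

A flat result at 24 hours is misleading when those hours have passed since an injection. In a mouse, tempol clears quickly, and skin nitrotyrosine can dip and then recover fully before the next day's harvest. The remedy there is to sample about half an hour after dosing. Your 24 hours were all exposure time, with no washout, so you have no reason to add a last-minute dose.

Carry on with the standard analysis. The difference between inflamed and healthy tissue shows that the assay detects disease-associated nitration. Make sure the lanes are unsaturated, treat each donor mouse as a replicate, and pair the comparison if each donor supplied both conditions. Give the tempol-to-vehicle ratio with its confidence interval, since westerns can miss modest changes.

Describe the outcome as no detectable reduction after 24 hours of continuous exposure at that concentration, and keep the conclusion to explants.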